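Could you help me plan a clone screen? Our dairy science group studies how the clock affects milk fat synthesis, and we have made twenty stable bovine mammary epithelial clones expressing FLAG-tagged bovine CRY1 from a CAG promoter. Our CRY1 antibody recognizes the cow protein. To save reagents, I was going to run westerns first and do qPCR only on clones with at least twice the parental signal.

Your western signal will reflect both the transgene and the cell's response to it. Added CRY1 inhibits CLOCK-BMAL1, cutting production of native CRY1 and of the PER proteins that stabilize it. A functional clone could thus fall below parental protein levels with tenfold more mRNA. Remove the twofold filter entirely. Evidence for such decreases is narrow and may not extend to cattle, so test your cells this way.

1. Carry forward everything with full-length FLAG-CRY1, even in traces.
2. Using equal loads from identically grown cultures, quantify tagged, native and summed CRY1. Loss of native protein suggests function.
3. Spend your reagents on DBP qPCR for every FLAG-positive clone. Compute 2^(−ΔΔCt) against parental and, ideally, empty-vector cells, with a nonglycolytic reference.
4. Look for decreased PER1 and PER2 and increased BMAL1.
5. Choose several independent clones that fit this pattern and repress DBP beyond control scatter, without considering milk fat output.

If totals are low, check total CRY1 mRNA for silencing and make sure FLAG is not hiding the epitope. Report successful lines as having increased CRY1 activity.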